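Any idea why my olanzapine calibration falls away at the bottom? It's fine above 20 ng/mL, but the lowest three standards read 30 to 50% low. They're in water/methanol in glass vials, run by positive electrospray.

My best bet is adsorption to the glass. Olanzapine is basic, and in unbuffered water/methanol a small amount sticks to surface silanols, which matters most in the weakest standards. Remake them in polypropylene with 0.1% formic acid and 30 to 50% methanol, including the intermediate dilutions. Keep the injection small if peak shape suffers.

To confirm it, prepare a low standard in your current diluent and in the acidified one, each in both glass and polypropylene. Inject them immediately and after four hours or so.

- If plastic or acid restores the response, it was very likely the glass, and the new preparation should fix it.
- If the response falls with time in both materials, suspect oxidation, to which olanzapine is prone. Use fresh stock, keep the vials cold and dark, and try about 0.1% ascorbic acid, diverting the solvent front to waste.
- If even fresh standards read low, it may be oxidising in the electrospray source, which also affects low concentrations most. Look for ions one or two units below m/z 313 at the same retention time, taking a larger share as concentration falls. Try a lower spray voltage and a clean or new needle.
- If the low standard improves just after a high one, and a blank excludes carryover, suspect active sites in the injector or column. Add 5 to 10 mM ammonium formate to the mobile phase or try a newer column.

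Olanzapine-d3 is the best general safeguard. Put it in the diluent at around 20 to 50 ng/mL so that it shares the losses, and check that it gives no signal in the analyte channel.

Before remaking anything, though, divide each peak area by its concentration. If that is roughly constant and only the calculated results are low, the problem is the regression, and 1/x² weighting should cure it. If it drops at the bottom, the loss is real, so don't hide it with a quadratic fit.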